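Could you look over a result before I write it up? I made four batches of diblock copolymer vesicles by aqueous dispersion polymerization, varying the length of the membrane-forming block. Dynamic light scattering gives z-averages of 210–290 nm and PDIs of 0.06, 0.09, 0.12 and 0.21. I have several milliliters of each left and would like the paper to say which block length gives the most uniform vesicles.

Your 0.21 batch is probably broad, but the other three could fall in any order. PDI reacts to aggregates, underweights small particles and says nothing about shape, so even 0.06 does not establish a narrow distribution. Leave √PDI out of the paper, since it can overstate or understate the width.

Start with transmission electron microscopy on each candidate, looking for spheres among the vesicles. Scattering can miss them even when the fit is excellent.

Next, collect small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. For your largest vesicles, aim comfortably below 0.02 nm⁻¹. Fit a vesicle model with separate Gaussian distributions of radius and membrane thickness, fixing the stabilizer's radius of gyration at √(contour length × Kuhn length/6). Account for instrumental smearing, which otherwise mimics a wider distribution.

Choose the block length whose batch contains only vesicles and has the lowest σR/R, the radius standard deviation over its mean. As a loose guide, 15% is relatively narrow and 30% is broad.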